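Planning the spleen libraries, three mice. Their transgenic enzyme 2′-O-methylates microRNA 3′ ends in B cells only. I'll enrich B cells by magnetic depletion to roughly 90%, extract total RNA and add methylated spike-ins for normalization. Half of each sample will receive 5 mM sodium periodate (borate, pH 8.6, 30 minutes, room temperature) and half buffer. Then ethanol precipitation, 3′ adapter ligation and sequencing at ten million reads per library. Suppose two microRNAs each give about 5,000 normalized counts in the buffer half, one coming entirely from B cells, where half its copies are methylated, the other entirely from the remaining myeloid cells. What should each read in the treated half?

The B-cell microRNA should read roughly 2,500 normalized counts in the treated half, and the myeloid microRNA should fall to near zero, perhaps some tens of counts.

Periodate cleaves the bond between the adjacent 2′ and 3′ hydroxyls of the terminal ribose, leaving a dialdehyde that cannot accept the adapter. A 2′-O-methyl group removes that diol, so methylated copies remain ligatable. The B-cell microRNA therefore keeps its methylated half, taking the two forms to ligate about equally well. The myeloid microRNA never meets the enzyme, so essentially all its copies are blocked.

Could incomplete oxidation leave enough myeloid copies to pass for a B-cell signal? That would require the reagent to run short or the reaction to be too slow. Ten micrograms of total RNA in 100 µL contains, very roughly, a micromolar concentration of 3′ ends, so 5 mM periodate is in several-thousandfold excess. Terminal diols react within minutes, making 30 minutes at room temperature ample. Even if 2% escaped, the myeloid microRNA would give 100 counts and the B-cell microRNA about 2,550, still a 25-fold separation. Confusing them would take a gross failure of the reaction, which these conditions give no reason to expect.

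The 90% purity needs no further correction, because each microRNA's abundance in the mixture is already reflected in its 5,000 starting counts. The methylated spike-ins survive in both halves and keep them on one scale. Survivors will take up a larger share of the ten million reads after treatment, but spike-in normalization removes that inflation, and counts in the thousands carry little sampling noise.

For each mouse, I'll report the treated-to-buffer ratio, expecting about 0.5 for the B-cell microRNA and close to zero for the myeloid one.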